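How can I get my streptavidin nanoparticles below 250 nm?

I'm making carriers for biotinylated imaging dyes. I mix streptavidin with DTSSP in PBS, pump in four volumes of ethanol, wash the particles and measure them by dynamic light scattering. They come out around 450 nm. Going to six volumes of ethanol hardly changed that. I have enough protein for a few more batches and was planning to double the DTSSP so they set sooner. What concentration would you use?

Best answer: Use none until the particles have formed. DTSSP present during ethanol addition can increase diameter as its dose rises, so doubling it may make things worse. The suspected reason, still untested, is that it ties together crowded clusters that would otherwise separate.

Start with 1 mL of protein at 3 mg/mL in PBS. Add 4 mL of absolute ethanol at 1 mL/min, stirring at 600 rpm at room temperature. Spin at 15,000 × g for 15 minutes and sonicate the pellet into 1 mL of amine-free buffer. Now add DTSSP to 5 mM and stir for an hour at 4 °C. Quench for 15 minutes with 30 mM Tris, pH 7.4, spin at 20,000 × g for 30 minutes at 4 °C, and sonicate into fresh buffer.

Around 200 nm is a reasonable aim, but the evidence comes from a single protein, so compare with your old preparation in the same buffer. Check protein recovery too. If the unfixed particles redissolve, restore only the smallest early dose that keeps them intact.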